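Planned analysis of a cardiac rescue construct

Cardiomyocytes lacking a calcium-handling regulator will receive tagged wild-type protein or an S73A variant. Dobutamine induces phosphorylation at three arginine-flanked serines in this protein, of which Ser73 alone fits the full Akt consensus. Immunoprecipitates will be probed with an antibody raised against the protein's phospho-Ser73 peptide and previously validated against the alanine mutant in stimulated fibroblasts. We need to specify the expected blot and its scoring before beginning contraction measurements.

The antibody is specific to phospho-Ser73 and has already been validated against the corresponding mutant. We therefore expect the single S73A substitution to eliminate the band, and will use a straightforward comparison with wild type.

Several induced basic sites would matter if we were probing with a general Akt-substrate antibody. Such reagents can bind sites missing the −5 arginine, so their signal may persist until several residues are replaced together. Our reagent reports one residue, and phosphate on the other two should not register. Combined mutants are unnecessary for this question.

The analysis will proceed in five steps.

1. Cells carrying each construct will receive dobutamine or vehicle, in independent preparations. Cells given empty vector will define background at the protein's position.

2. We will immunoprecipitate through the tag and measure phospho-Ser73 and total recovered protein within the linear range of detection. The mutant must be clearly present, since an empty lane caused by poor expression would be uninformative.

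3. Each background-corrected phospho-signal will be divided by its total protein signal. Induction will be the dobutamine value minus the vehicle value.

4. We will report S73A induction divided by wild-type induction for each preparation. We expect a clear wild-type response and a ratio close to zero. An unexpected mutant band would prompt checks of construct identity, sample handling and the antibody lot.

5. If wild type responds and S73A stays at background, we will accept that Ser73 is phosphorylated in these cells and that the variant removes this signal. Contraction measurements will then go ahead, once comparable expression and localization are confirmed.

The conclusion will apply to Ser73 only. The variant may still be phosphorylated at the other serines, and this blot will not identify the kinase, which would require separate inhibitor or knockout experiments with known substrates as controls.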